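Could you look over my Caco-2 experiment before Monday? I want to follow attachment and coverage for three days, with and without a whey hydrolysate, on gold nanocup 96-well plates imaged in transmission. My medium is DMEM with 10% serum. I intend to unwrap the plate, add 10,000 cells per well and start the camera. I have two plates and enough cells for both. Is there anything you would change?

I would coat the gold with polyethyleneimine (PEI) and double the seeding. The sensor sees only material close to its surface. For Caco-2, expect PEI to give better attachment and more signal than serum on bare gold, poly-L-lysine or collagen IV. Your 10,000 cells will probably read sparsely.

1. Give sample wells and blanks 50 µL of sterile 100 µg/mL PEI for two hours at 37°C.
2. Remove toxic unbound PEI with two sterile water washes.
3. Equilibrate in warm medium, with hydrolysate where appropriate, and record the baseline.
4. Exchange for 100 µL of matching medium holding 20,000 cells.
5. Photograph every 15 minutes for 72 hours. Using the channel that responds best to sucrose standards, subtract mean cell-free background and follow area and amplitude.
6. Verify final coverage with crystal violet.

Not every lab sees the same benefit, so spend your first plate checking coatings and densities. On the second, retain a few uncoated wells per treatment, because nobody can yet assure you that PEI will not bind charged peptides or hide their effect on attachment.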